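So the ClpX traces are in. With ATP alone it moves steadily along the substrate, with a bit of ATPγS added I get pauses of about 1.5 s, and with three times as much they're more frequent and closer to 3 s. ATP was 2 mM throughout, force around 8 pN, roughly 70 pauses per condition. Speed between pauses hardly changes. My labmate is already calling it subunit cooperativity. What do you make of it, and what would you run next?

It looks like ATPγS is stalling the motor, but cooperativity is premature. More frequent pauses with unchanged speed fit even a single bound analog causing a stall.

The lengthening is more interesting, since one analog leaving at a fixed rate would give a constant duration. Multiple occupancy could explain it, but so could analog rebinding or neighboring pauses merging, without any cooperativity. With 70 pauses each, the doubling is probably real, but bootstrap by molecule and vary your detection threshold.

Next, run five or six ATPγS concentrations at the same ATP and force, aiming for 150 pauses each. Plot pauses per distance against concentration: linear suggests one analog suffices, while steeper suggests several. Then halve both nucleotides to test simple competition. Check the ATPγS for ADP first, as it is a common contaminant.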